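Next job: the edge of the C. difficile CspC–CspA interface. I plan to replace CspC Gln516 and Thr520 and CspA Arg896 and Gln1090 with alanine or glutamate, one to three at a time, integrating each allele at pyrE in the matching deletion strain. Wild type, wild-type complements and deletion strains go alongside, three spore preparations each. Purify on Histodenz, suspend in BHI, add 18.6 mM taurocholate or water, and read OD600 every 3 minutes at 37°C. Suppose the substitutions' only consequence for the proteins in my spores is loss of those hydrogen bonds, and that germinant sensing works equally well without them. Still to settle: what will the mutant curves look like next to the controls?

The mutant curves should essentially overlie those of the wild type and wild-type complements. With taurocholate, expect a short lag and then a fall in OD600 of roughly 40–50% over the first 15–30 minutes, levelling off thereafter. The deletion strains should stay nearly flat, as should all the water controls.

The fall reports dipicolinic acid release and core rehydration, which follow germinant sensing, SleC activation and cortex hydrolysis. If sensing works equally well without these hydrogen bonds, that sequence starts on time and proceeds at the usual rate, whether one, two or three residues are replaced.

A substitution that reduced Csp levels in spores could slow germination, but that would require an effect on stability or packaging. My premise is that only the bonds are lost, so protein abundance is unchanged. The wild-type complements at pyrE are the closest comparators, and differences from them should lie within the scatter of the three spore preparations. Such curves would mean these edge contacts are dispensable for germination at 18.6 mM taurocholate in BHI.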